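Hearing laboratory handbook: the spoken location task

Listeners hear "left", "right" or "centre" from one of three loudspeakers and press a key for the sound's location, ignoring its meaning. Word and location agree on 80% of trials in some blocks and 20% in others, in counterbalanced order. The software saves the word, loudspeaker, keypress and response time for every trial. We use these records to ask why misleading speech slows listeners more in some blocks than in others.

Account for the response made at each word's last presentation before attributing block differences to attention. A word retrieves that response even several trials later, beyond the reach of previous-trial covariates, and this can create the entire difference.

1. Link each trial to its word's latest earlier presentation within listener and block, at any location or lag. Do this before exclusions, which would break the links.
2. Code `match` as +0.5 if the response then is the one required now, otherwise −0.5. This is the crucial variable, because matches speed responding and are unevenly spread across conditions.
3. Code congruency as ±0.5 for the current trial (`cong`), preceding trial (`prev_cong`) and linked presentation (`last_cong`), so that rival explanations can be tested.
4. Remove each word's first presentation per block, which has no link. Remove trials with current, preceding or linked errors, which muddy timing and history.
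5. Test whether block position moderates the congruency-by-block interaction. If so, analyse first blocks separately to avoid carryover, as our counterbalancing permits.
6. Fit a multilevel response time model with `cong * block_type`. Separately add `cong * prev_cong` for sequence effects, `match` for response retrieval and `cong * last_cong` for retrieved control states. Use identical trials so that the interaction estimates and confidence intervals are comparable.
7. Fit both retrieval accounts together, then drop each and compare fit, because either alone can absorb the effect. They cannot be fully separated, since two congruent presentations of a word always share a response.
8. Check the shrinkage, because evidence is limited and laboratories disagree. With congruent proportion p, the congruent-minus-incongruent gap in match probability is p − (1 − p)/2. Our gaps are 0.7 and −0.2, so expect a reduction near 0.9 times the matching benefit.

If the interaction vanishes, report that retrieval suffices, without claiming that listeners never adjust control. If it persists, this design cannot separate control from contingency learning.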